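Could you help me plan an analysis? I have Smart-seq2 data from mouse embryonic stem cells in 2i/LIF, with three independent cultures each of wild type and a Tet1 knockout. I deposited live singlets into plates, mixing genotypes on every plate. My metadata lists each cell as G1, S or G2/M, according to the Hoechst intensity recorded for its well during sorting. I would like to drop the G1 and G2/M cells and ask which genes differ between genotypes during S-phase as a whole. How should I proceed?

Labels like yours arise at the sorter. Hoechst binds DNA, so a cell's fluorescence roughly doubles between G1 and G2, with replicating cells in between. The instrument saves that value for each well before any RNA is read.

Dropping G1 cells is dangerous when the label comes from Seurat's default expression scoring. There, G1 simply means that two scores were negative, and most cells in a pure S-phase mouse stem cell sample can end up in that class. Your labels come from measured DNA content, so that failure cannot have produced them. Go ahead with your subset.

1. Confirm that plate and well identifiers match between the sorter files and the count matrix.
2. Review the gates for each culture. Look for G1 and G2/M peaks about twofold apart, and use pulse width to exclude doublets. Cells at the very beginning or end of S overlap those peaks, as they do with any DNA stain.
3. Remove poor libraries using read depth, detected genes and mitochondrial fraction, with the same criteria for both genotypes.
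4. Keep the cells labeled S, and check that each culture contributes a reasonable number.
5. Compare their Hoechst distributions, scaled to each culture's G1 peak, so that you know whether one genotype is weighted toward later S.
6. Sum the raw counts of the retained cells within each culture. This gives six profiles and makes the culture the unit of replication.
7. Filter out weakly expressed genes and test genotype with edgeR or DESeq2. Include sorting day in the design if both genotypes were collected on several days.
8. Report fold changes for genes passing a false discovery rate of 0.05, and check that no single culture drives them.

State in your methods that phase was assigned by DNA content, and show the gates.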